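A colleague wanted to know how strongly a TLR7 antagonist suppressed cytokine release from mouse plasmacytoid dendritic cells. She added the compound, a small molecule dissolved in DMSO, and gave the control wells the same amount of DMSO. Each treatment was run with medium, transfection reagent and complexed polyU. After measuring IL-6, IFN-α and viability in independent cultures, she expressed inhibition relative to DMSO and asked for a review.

Her analysis is appropriate. The reference becomes a concern when the oligonucleotide antagonist IRS661 is compared with its customary 15-mer control, which can itself stimulate these cells and exaggerate inhibition. That situation calls for a validated, equimolar scramble. Her antagonist is a small molecule, however, and her reference wells contain no control oligo, so matched DMSO is the right comparator. She should subtract the unstimulated DMSO baseline from both stimulated responses and report 1 − (compound / DMSO) for each cytokine, with its uncertainty across cultures.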